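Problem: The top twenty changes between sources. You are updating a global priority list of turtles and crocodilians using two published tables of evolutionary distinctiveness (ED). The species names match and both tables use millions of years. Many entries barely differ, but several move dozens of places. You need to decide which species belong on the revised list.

**Likely cause:** One or both tables may mix tree-derived scores with scores imputed for missing species. Discounting the whole older table is a poor remedy, since omitting relatives raises ED without necessarily causing much overall shift. Imputed values can move either way. Genus or family means tend to be about 40% too large, while sharing out relatives' ED loses roughly 30–50%. A hybrid can be nearly unbiased overall and still overrate species that are really missing.

**Fix:**

1. Label every score by origin and imputation method. Count imputed species above or near twentieth place, and look well below it for underrated candidates. If none could plausibly qualify, imputation matters little.
2. Get the best-sampled dated phylogeny for the entire clade.
3. Hold its molecular topology fixed, restrict each absent species to its genus or family, and sample complete trees. PASTIS with MrBayes and a pure-birth prior will do this. Review the taxonomy, because oversplitting depresses ED.
4. Run `picante::evol.distinct(tree, type = "fair.proportion")` on each tree. This adds up branch length divided by descendant species along each root-to-tip path.
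5. Order species by median ED and record how often each reaches the top twenty. Apply any habitat or regional filter afterwards.
6. Plot published scores (y) against yours (x), coloured by method. Calculate median log(old/new) for each group, and inspect clades separately. Tree-derived points should lie near the 1:1 line. If they do not, investigate dating and sampling.

**If you cannot build trees:** Rank only the tree-derived values, and promote or exclude other species on independent evidence. Separation from the nearest living relative for longer than the cutoff ED justifies a place. Report cases without evidence as unresolved.

**Limits:** Labs have reached differing results, so use step 6 to confirm this diagnosis for your tables.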